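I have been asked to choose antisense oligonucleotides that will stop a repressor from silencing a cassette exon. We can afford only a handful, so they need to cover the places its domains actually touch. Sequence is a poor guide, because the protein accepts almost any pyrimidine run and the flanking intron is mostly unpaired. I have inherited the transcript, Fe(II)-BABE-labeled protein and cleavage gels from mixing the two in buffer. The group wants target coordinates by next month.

My targets will only be as good as the map, and those gels may include cuts from weak sites exposed on bare RNA. Before ordering, I will repeat the probing in 9% splicing-competent nuclear extract with 1 mM ATP and 20 mM creatine phosphate, using about 1 µM conjugate for 0.1 µM transcript. I may lose some radicals, but competing proteins probably block enough stray binding to compensate. Support for this is thin, so I will compare both conditions directly, then test the clearest contacts by mutation, since contact need not mean repression.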